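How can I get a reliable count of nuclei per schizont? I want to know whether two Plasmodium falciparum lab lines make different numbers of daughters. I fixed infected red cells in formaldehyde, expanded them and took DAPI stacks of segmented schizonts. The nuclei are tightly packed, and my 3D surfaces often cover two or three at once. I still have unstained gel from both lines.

Best answer: DAPI alone gives little contrast between touching nuclei, so add a boundary signal. Stain spare gel for 2.5 hours with DAPI and 10 µg/mL DyLight 488 NHS ester diluted in 3% BSA/PBS. With BSA in the dye solution, it outlines red cell, parasite and nuclear membranes. In plain PBS it highlights protein-dense organelles, even after blocking. Wash, re-expand and image, then subtract the NHS channel from DAPI before building surfaces and counting. Evidence is limited, so try both diluents on one gel's pieces and inspect for merged or split nuclei.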